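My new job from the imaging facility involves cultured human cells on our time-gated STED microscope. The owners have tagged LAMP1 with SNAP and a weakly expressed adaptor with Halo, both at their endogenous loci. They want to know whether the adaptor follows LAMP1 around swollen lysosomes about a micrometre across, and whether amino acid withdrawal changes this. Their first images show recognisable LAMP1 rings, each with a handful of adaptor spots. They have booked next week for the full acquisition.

A handful of spots per ring is what catches my eye. That places the adaptor on lysosomes, but the gaps may just be unlabelled or undetected molecules. Human cells face the same counting problem as yeast, and time gating cannot supply missing photons. Chance detection will shrink r, and increased recruitment could masquerade as better colocalisation.

I will ask to postpone the booking and make LAMP1-Halo with adaptor-GFP. The membrane marker should get STED and the tag that generally labels more densely. I will collect GFP confocally before imaging silicon rhodamine by STED, then verify registration.

For lysosomes of matched size, I will trace the STED ring, correlate the two intensities along it, and use circular shifts as the reference. Adaptor brightness goes beside every r, with contacts examined separately.

The case for GFP rests on signal quality, without a measured bias, so I will first test profile reproducibility in the dimmer condition. Their existing line can confirm location. The correlation itself will only have confocal resolution.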